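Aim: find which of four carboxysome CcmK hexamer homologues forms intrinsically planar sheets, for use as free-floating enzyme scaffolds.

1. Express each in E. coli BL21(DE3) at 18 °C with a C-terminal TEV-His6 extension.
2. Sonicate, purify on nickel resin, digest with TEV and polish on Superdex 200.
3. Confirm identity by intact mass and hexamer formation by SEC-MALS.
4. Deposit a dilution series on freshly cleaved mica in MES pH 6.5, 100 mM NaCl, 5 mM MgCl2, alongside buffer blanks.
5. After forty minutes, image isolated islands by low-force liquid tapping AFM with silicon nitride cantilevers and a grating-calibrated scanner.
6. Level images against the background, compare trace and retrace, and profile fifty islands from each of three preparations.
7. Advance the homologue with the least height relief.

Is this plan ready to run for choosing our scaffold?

Picture a sheet of hexamers with a slight tilt at every junction. In solution, those tilts can add up to a bowl, tube or closed shell. We need to know whether this experiment would distinguish that sheet from one that prefers to be flat.

The preparation gives us little concern. A C-terminal tag could alter packing, but it is cleaved, and intact mass checks the product. The short TEV remnant will also be present in the scaffold we use. SEC-MALS establishes that we start with hexamers. Low imaging force, calibration and comparison of trace with retrace address tip damage and scanning artefacts, while levelling against the background avoids subtracting an island's own shape.

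Now let's draw the mica underneath. It is atomically flat and charged, and the magnesium-containing buffer supports adsorption. Every hexamer touching it gains binding energy, which can pay for flexing the junctions into a plane. Hexamers may also assemble directly on that surface, producing islands that never exist in solution. A homologue that naturally curls, or does not assemble unaided, could therefore look perfectly planar.

Would isolated islands or gentle tapping rescue the comparison? They reduce crowding and pressure from the tip, but leave adhesion intact. The least height relief might simply identify the protein that sticks most strongly or bends most easily. Fifty islands from each preparation would reproduce that bias precisely, and our scaffold must work with no support beneath it.

I am fairly sure the selection rule risks advancing the wrong homologue, so we should make one change before running this. Let all four assemble in the intended working buffer without mica, and base the choice on cryo-electron tomography of sheets suspended in vitreous ice, away from the support film and air-water interfaces. AFM can still describe lattice packing, but the homologue we advance should be one that forms extended, flat sheets while unsupported.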